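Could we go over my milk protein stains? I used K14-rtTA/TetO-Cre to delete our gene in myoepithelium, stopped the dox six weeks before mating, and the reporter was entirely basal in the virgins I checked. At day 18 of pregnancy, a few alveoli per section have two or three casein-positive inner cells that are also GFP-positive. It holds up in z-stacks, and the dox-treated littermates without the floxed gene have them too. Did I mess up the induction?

Probably not. Basal labeling in virgins suggests the induction worked, and the littermates show that your deletion isn't responsible. My best bet is a little dox-independent recombination in luminal cells. K14-rtTA/TetO-Cre can leak during pregnancy, so clean virgins and a six-week washout don't exclude it. Brief Cre expression marks a cell permanently, and groups of only two or three cells would fit an event while the alveoli were growing. Your littermates also had dox, so they can't test this.

The next possibility is that a few luminal cells were labeled during the pulse, were too rare to catch in virgin sections, and then expanded. Some luminal cells express K14, particularly in young glands, so this is likelier if you dosed before or during puberty. A shorter pulse in adults should reduce it. A true basal contribution to the luminal layer comes last, since adult basal cells generally stay basal in normal pregnancy.

The leak rate is uncertain, so take about three females of matching parity carrying the driver, Cre and reporter to day 18 without ever giving dox, housed away from dox food and bedding. Count luminal clones per amount of epithelium in each mouse. A similar frequency to your induced mice points to leak, and only an excess can be attributed to induction. If there is an excess, score several thousand luminal cells per mouse in induced virgins after the full washout, ideally in thick or cleared tissue. Rare labeled cells there would favor expansion. If those are clean, I'd repeat with an independent driver, such as SMA-CreER, before claiming a lineage switch.

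Meanwhile, stain spare sections for GFP, K8 and p63 or SMA, because secreted casein can make neighboring cells look positive. Check that the GFP belongs to a K8-positive cell with its own nucleus, and include a reporter-negative pregnant gland to check for milk autofluorescence. Clones without labeled basal neighbors favor a luminal origin, though having such neighbors means little when most basal cells are labeled.

For your knockout, so few cells are unlikely to explain a gland-wide phenotype, and reporter activation doesn't necessarily mean your gene was deleted in them. Report the percentage of luminal cells labeled in both genotypes, call it probable leak until the controls are in, and carry on.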